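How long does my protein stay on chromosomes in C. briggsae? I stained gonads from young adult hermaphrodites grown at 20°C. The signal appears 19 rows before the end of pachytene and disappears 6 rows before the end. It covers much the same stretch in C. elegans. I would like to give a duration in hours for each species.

**Best answer:** You need the speed of nuclei within that stretch. The customary one row per hour is an average from meiotic entry onward, and it hides a slowdown. In C. elegans, nuclei leave the transition zone at about 1.2 rows per hour, drop to 0.79 between 20 and 12 rows from the end of pachytene, and then to 0.57.

Divide each part of your zone by its own speed and add the times: 7/0.79 + 6/0.57 is about 19 hours. That is half again as long as the 13 you would otherwise report.

Those speeds rest on limited data from one C. elegans background, so measure them afresh in C. briggsae. You will need a line with germline Dendra2-tagged histone H2B. Photoconvert a band about three rows wide at row 19 with 405 nm light, recover the worms, and image about 10 hours later. Divide the shift of the band's center by the elapsed time. Repeat from row 12, using at least five gonads per region and biological replicates. Equally long zones could represent quite different durations in your two species.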